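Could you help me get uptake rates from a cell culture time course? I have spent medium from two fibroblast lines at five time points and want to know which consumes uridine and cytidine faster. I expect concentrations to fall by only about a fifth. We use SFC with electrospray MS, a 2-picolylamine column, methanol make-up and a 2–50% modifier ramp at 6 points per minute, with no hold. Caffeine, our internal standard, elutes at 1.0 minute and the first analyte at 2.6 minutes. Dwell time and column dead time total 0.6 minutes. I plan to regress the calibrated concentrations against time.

In SFC with electrospray detection, a peak that elutes in CO2-rich mobile phase can have an erratic area even when its retention time barely moves. The spray can pulse under those conditions, with the make-up running. Your caffeine leaves at roughly 4% modifier, so it is at risk, and it is the denominator of every point in your regression.

With independent errors, the relative standard deviation (RSD) of a ratio is about √(RSD(analyte)² + RSD(standard)²). If caffeine's scatter reached the mid-teens in percent, it would approach the whole depletion you hope to measure. I would therefore change the gradient before running the time course.

1. Use your ramp to 50% as the scouting run. Correcting for delay, the first analyte needs 2 + 6 × (2.6 − 0.6) = 14% modifier.
2. Move the start to 10%. This is the change that matters most, because caffeine will then arrive with more liquid in the stream.
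3. Inject one spiked medium extract about six times from 10% and six times from 2%. Tabulate RSDs for caffeine alone, each nucleoside alone and each ratio. Noise limited to early peaks points to the spray, especially if caffeine's UV area is steady. The evidence for raising the start is slim and your interface may behave differently, so do not skip this.
4. Check that the early analytes are still resolved and caffeine stays off the solvent front. If separation requires the low start, keep it and change the standard instead.
5. Also change the standard if it falls in the front or makes the ratios noisier than the raw analyte areas. Uridine would elute in the right region, but use an isotope-labelled form because your samples contain it.
6. Calibrate under the final gradient, run the samples in random order and fit your slopes. Account for medium volume and cell number over time, then compare the lines across independent cultures.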